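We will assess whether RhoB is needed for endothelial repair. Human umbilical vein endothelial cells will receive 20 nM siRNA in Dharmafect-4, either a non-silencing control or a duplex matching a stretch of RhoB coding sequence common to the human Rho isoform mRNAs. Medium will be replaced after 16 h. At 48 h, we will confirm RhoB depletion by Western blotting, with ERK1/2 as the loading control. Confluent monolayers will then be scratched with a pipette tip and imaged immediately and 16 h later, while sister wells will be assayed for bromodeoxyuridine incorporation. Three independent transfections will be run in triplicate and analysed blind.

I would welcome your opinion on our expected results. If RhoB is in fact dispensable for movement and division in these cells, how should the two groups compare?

The duplex targets a sequence shared by the Rho isoforms, so it should deplete RhoA and RhoC along with RhoB. That matters because these proteins support contractility, tail retraction, G1 progression and cytokinesis. A RhoB blot would look successful without revealing their loss, and the non-silencing control cannot separate the effects. Use two RhoB-specific duplexes, for example against its 3′UTR, blot all three isoforms, and rescue with siRNA-resistant RhoB.

As designed, the groups will probably differ even if RhoB is dispensable. Expect less scratch closure and probably less bromodeoxyuridine incorporation in the knockdown cells, through loss of RhoA and RhoC, falsely suggesting that repair needs RhoB.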